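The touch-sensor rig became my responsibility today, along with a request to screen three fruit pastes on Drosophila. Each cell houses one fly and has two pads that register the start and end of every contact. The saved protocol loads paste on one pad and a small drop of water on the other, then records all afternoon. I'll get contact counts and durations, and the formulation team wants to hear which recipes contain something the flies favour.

What would a pad register if the paste had no food value? Possibly plenty. Flies can touch and linger on a plain gel several times as much as on water, so all three recipes could pass just by being moist lumps.

I'll therefore load the opposing pad with agar dissolved in hot water, with nothing added, dispensed warm at the paste's volume. A 1–2% gel is only a starting guess. I'll check that it stays raised all afternoon without flies, then confirm that the sensor detects contacts on it.

Each paste gets its own cells against agar. Another set gets agar against water, to reveal how much the blank draws on this rig. I'll randomise pads and provide drinking water elsewhere. Merely topping up the water drop may not help, since drying might not be the whole explanation.

With cells as replicates, I'll report paste-to-agar ratios and confidence intervals for counts and durations separately. I won't pool blanks, because their traffic depends on the alternative. If agar beats water and a paste doesn't beat agar, its ingredients remain unproven.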